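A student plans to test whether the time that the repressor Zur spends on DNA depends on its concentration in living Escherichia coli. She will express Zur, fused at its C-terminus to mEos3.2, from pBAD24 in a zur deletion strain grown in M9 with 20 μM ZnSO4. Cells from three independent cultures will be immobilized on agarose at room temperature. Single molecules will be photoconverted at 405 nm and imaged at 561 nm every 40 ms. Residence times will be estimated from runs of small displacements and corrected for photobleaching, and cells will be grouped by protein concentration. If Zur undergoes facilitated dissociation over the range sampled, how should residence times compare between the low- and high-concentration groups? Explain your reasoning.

I picture a bound Zur dimer briefly loosening some of its DNA contacts. Alone, it usually regains them, but a second Zur can take the exposed DNA and help displace it. In the simplest case, the off-rate is a spontaneous term plus a term proportional to free Zur concentration, and residence time is its reciprocal.

Single-molecule dwell measurements grew up around purified, intact proteins binding immobilized DNA. They rely on the label marking a functional protein, so I wonder whether that holds for this fusion in cells. Cleaved mEos3.2 would diffuse roughly a micrometre in 40 ms and rarely give a run of small displacements. It could inflate the concentration estimate, but a similar cleaved fraction across cells would preserve the group order. An impaired fusion could change absolute residence times, yet both groups carry the same construct. To erase the trend, the tag would have to largely abolish binding or displacement, and nothing here suggests that. An immunoblot and repression of a Zur target in the deletion strain would be adequate confirmation.

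The method also needs nearly stationary binding sites and isolated spots. Chromosomal loci move little between these frames, and sparse photoconversion keeps spots separate even when Zur is abundant. Bleaching shortens tracks, but she corrects for it, and its rate should be similar across groups under the same illumination. The added zinc should keep Zur predominantly metallated, while the deletion removes untagged competitors. Her cells therefore have the properties the method needs.

If facilitated dissociation operates over the sampled range, I expect shorter residence times in the high-concentration group, because incoming Zur displaces bound Zur more often. The corrected off-rate should rise approximately linearly with free concentration, possibly levelling off at the top. Sites can remain highly occupied even while individual molecules turn over faster.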